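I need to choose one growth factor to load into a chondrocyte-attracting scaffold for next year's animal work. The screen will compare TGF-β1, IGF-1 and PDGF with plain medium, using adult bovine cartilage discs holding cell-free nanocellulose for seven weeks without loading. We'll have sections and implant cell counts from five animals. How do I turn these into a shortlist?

Most people would drop any factor with fewer implant cells than plain medium. But expect untreated discs to exceed TGF-β1 discs in both cells and surface erosion, so that rule can reward deterioration. Not every lab finds this, so check each arm yourself. Give every counted section a blinded erosion score, from 0 (smooth) to 3 (surface gone), and compare it with counts across animals within treatments. Leave counts unadjusted to avoid hiding true inhibition. Wherever erosion differs, shortlist on both outcomes, and eliminate no factor solely for a low count.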